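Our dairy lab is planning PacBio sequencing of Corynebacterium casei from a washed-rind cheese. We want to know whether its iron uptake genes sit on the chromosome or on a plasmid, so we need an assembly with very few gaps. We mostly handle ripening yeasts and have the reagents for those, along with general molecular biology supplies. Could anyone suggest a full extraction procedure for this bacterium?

Your yeast shelf may already hold a useful ingredient. In the related *C. glutamicum*, specifically isolate BRC-JBEI 1.1.2 grown in LB, Zymolyase combined with warm detergents and DTT produces DNA that PacBio sequencing resolves into one scaffold. This happens even though the bacterium makes no yeast-type glucan. Whether it carries over to *C. casei* is unsettled, so begin with a trial extraction.

The usual alternatives have drawbacks for your question. Grinding cells can shorten the molecules that would link your genes to their surroundings, and simpler detergent treatments can struggle to open *C. glutamicum* at all.

1. Grow 75 ml to saturation, in LB if your isolate grows well in it, and harvest three 25 ml portions.
2. Suspend each pellet in 2 ml of a solution of SDS (2% w/v), Triton X-100 (2% v/v), Tween-80 (2% v/v), DTT (5 mM), NaCl (250 mM), EDTA (2 mM) and RNase A (1 mg/ml).
3. Put 30 units of Zymolyase 100T in the first tube, which is the standard recipe. Put the same amount of boiled enzyme in the second and none in the third.
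4. Heat all three at 50°C for half an hour, then keep them at 37°C for three hours, inverting from time to time. A syrupy lysate is the sign to look for.
5. Clean each lysate with phenol:chloroform:isoamyl alcohol and recover the DNA with isopropanol.
6. Compare fluorometric yields, and compare lengths on a low-percentage agarose gel. Around 20 kb is a loose benchmark.

The extra tubes show whether the enzyme earns its place. Protease in the commercial preparation might assist lysis, or heat and buffer might do nearly everything, so don't assume that a purified glucanase would be equivalent.

If the first tube meets your facility's requirements, sequence it. Keep Zymolyase in future preps unless the controls match it in both yield and length.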